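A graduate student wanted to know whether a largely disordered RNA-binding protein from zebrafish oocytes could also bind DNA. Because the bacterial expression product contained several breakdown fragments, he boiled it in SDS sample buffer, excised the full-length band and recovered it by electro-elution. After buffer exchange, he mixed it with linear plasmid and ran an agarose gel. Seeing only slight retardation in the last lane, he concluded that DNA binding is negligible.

The conclusion is premature. His purification sounds harsh enough to remove everything else, yet bacterial RNA can come through all of it and suppress DNA binding, sometimes severalfold. He needs to see the same stock with and without that RNA.

He should begin with three 500 ng aliquots, held at 37°C for half an hour. One receives buffer, one receives 2 units of DNase I, and one receives 0.5 units of RNase A with 20 units of RNase T1. On a stained 1% agarose gel, enzyme sensitivity identifies each band.

He should then prepare a mock-treated portion and one given just enough RNase to eliminate the RNA, setting aside enzyme-free stock for RNA-binding controls. DNase is unsuitable at this stage because it would attack the plasmid. The portions must be equally old, as the RNA can disappear within days of refrigeration.

Adding enzyme does not guarantee success, because digestion can leave RNA bound or make the protein insoluble. He must show that the protein stays in solution, that the RNA band has gone, and that A260/280 is roughly 0.5–0.7 after the fragments are removed. Otherwise he can try anion exchange or on-column washes with 4–8 M urea followed by refolding, although how these affect DNA binding is unknown.

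Both portions then go into neighbouring titrations of 0.1–0.8 µg protein with 10–15 ng linear DNA for 30 minutes at 37°C, adjusted until free probe is visible and the series spans the shift. He needs plasmid alone and plasmid with each amount of RNase carried over, since RNase A can retard DNA. He also needs each portion without plasmid, because bacterial DNA survives the treatment and may migrate more slowly afterward.

Binding is convincing when rising protein depletes the free plasmid, the shifted band is missing from the protein-only lanes, and RNase alone does nothing. How often masking occurs is unknown, and digestion cannot repair misfolded protein. Even a strong shift would not establish sequence preference or binding in an RNA-rich oocyte.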